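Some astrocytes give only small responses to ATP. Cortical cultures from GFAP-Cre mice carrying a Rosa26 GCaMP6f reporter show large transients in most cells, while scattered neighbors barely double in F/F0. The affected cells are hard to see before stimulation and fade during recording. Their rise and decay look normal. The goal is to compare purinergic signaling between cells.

The usual first move is to add more ATP, but that will not help if these cells simply contain little indicator. Even Rosa26 reporters can label unevenly. Autofluorescence may then dominate F0, compressing the ratio while leaving its time course intact.

1. At fixed acquisition settings, graph peak F/F0 against resting brightness minus cell-free background. This is the most informative check.
2. Examine the small responders. Dimness, noise and bleaching with normal time to peak and half-width point to weak expression. High brightness suggests raised resting calcium. Ordinary brightness or altered kinetics calls for physiological tests.
3. Immunostain for GFP and an astrocyte marker, and measure autofluorescence in reporter-negative cultures.
4. Split cells by resting brightness and give separate counts, amplitudes and kinetics. Do not read the dim group's ratios as weaker signaling.

This diagnosis draws on sparse evidence from TH-Cre chromaffin cells, and the mechanism remains unconfirmed. Inspect astrocyte labeling in several animals before deciding whether to change drivers.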